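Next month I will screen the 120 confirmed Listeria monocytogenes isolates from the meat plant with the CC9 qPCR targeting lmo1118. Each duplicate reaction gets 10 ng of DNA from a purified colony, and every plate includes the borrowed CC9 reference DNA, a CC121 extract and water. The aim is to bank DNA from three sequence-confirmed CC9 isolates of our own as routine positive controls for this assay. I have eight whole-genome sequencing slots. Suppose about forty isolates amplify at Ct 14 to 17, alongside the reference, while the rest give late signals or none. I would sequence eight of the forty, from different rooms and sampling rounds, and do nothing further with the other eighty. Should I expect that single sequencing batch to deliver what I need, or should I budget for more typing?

Ten nanograms of Listeria DNA is roughly three million genomes, so Ct 14 to 17 is about where I would expect a target carried by every cell. A trace of reference DNA straying into a well could not give that signal, and widespread contamination would show in the water and CC121 reactions. Inhibitors carried over from the agar or extraction would delay amplification, which might cost me a candidate but would not create one. I can take the forty as real carriers of the target.

Does carrying lmo1118 make them CC9? The gene marks molecular serogroup IIc, which overlaps closely with CC9 without being the definition of it. An occasional isolate from another complex could therefore amplify just as strongly. However, CC9 dominates that serogroup and is common in meat plants, and sequencing will assign each isolate from its seven MLST loci, independently of my marker. An impostor would cost me one slot, and I can afford to lose five. Even if only half the forty were CC9, eight random picks would give me at least three nearly nine times in ten, and I expect the true proportion to be far higher.

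Spreading my picks across rooms and rounds reduces the chance of spending every slot on one unusual strain. They might still all belong to a single persistent CC9 clone, but close relatives make perfectly good positive controls. I need the right target in a confirmed background, and diversity adds little to that.

Among the other eighty, the late signals probably reflect slight carryover or nonspecific amplification, and a few isolates could be CC9 that lack the gene. That would matter if I were estimating prevalence or the assay's sensitivity. It has no bearing on whether the isolates I bank are what their sequences say they are.

I think one batch is very likely to deliver my three controls, with spares even if a library fails. I will sequence the eight, leave the eighty alone and budget for no further typing.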